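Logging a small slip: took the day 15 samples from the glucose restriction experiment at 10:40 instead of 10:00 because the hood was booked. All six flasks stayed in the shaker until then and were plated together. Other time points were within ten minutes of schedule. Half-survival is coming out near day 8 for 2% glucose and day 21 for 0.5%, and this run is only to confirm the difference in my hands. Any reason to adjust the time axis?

No, I can leave the time axis as it is. Forty minutes is about 0.03 days, or 0.2% of the culture age at day 15, against a difference in half-survival of roughly 13 days. All six flasks stayed in the shaker and were plated together, so the delay applied equally to both groups. Ordinary dilution and colony counting error will be much larger than any loss of viability in that time.

I'll plot the point as day 15 and put this in the notebook: "Day 15 sampled at 10:40 instead of 10:00 because the hood was booked. All six flasks kept shaking and plated together. No correction applied." If I later fit the curves using exact elapsed times, I can enter 15.03, but it won't change the conclusion.

To finish the run, I'll do the following:

1. I'll keep to the original 10:00 schedule and book the hood now for the remaining time points.
2. I'll follow the 0.5% cultures until they have been below 50% survival for at least two samplings, so the day 21 estimate has measurements on both sides. As counts fall, plating two adjacent dilutions should keep one in the range of 30 to 300 colonies.
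3. I'll normalize each flask to its own starting count and interpolate its half-survival separately, since the flasks are the replicates.
4. I'll plot all six curves with the group means. If any curve crosses 50% more than once, I'll compare areas under the curves over the same interval instead.

If the individual flasks separate as clearly as the day 8 and day 21 estimates suggest, I have confirmed the difference in my hands and can move on.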